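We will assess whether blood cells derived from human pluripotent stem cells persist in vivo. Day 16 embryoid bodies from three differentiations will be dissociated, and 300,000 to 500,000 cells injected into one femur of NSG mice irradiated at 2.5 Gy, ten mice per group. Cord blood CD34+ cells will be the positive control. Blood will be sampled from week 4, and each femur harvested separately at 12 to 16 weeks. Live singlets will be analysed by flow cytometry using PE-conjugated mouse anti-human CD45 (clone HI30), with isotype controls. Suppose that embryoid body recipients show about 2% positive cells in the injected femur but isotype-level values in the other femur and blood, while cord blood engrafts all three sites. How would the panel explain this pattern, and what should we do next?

The informative detail is the negative opposite femur. With a signal of only 2%, one might suspect that the antibody is binding mouse cells. However, HI30 does not recognise mouse CD45, and the other femur contains the same irradiated mouse marrow, stained with the same antibody. General stickiness would appear in both bones. Needle injury should have healed by 12 weeks, and dead cells and doublets are excluded, so background is a poor explanation.

The panel should conclude that embryoid body-derived human blood cells persist where they were injected but do not detectably colonise distant marrow or circulate. Cord blood engraftment at all three sites shows that the hosts and assay support dissemination. The pattern fits progenitors with limited expansion or homing, and falls short of demonstrating fully functional haematopoietic stem cells.

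Next, characterise the human cells with CD34, CD33 and CD19, compare CXCR4 expression and migration with those of cord blood cells, and transplant injected-femur marrow into secondary recipients to test self-renewal.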